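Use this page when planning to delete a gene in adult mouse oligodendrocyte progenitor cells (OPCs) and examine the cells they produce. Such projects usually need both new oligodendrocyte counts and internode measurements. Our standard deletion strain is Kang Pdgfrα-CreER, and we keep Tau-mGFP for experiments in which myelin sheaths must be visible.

These two stocks together can produce widespread GFP that hides individual cells, even following a single tamoxifen dose.

1. Pair Tau-mGFP with Rivers Pdgfrα-CreERT2 to obtain traceable cells.
2. Inspect days 7 and 30, including vehicle and Cre-negative controls, because experience with these pairings is limited.
3. Stain for PDGFRα, because some OPCs are labeled alongside their offspring.
4. Confirm findings in Kang mice without Tau-mGFP, because Rivers misses about half of OPCs. Provide 0.2 mg/mL EdU water from day 7 for about 24 days, then compare densities of cells positive for both EdU and CC1.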